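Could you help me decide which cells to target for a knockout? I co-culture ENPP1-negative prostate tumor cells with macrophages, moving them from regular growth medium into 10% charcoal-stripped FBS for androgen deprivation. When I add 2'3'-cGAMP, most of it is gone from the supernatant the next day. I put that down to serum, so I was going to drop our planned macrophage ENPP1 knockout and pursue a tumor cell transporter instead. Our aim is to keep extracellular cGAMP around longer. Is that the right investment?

Keep the macrophage knockout under consideration, because your serum may be contributing almost nothing to the loss. Regular FBS carries soluble ENPP1 activity, but charcoal-stripped FBS can lack it, even though the treatment is intended to remove small molecules such as steroids. In your medium, I would expect most cGAMP to last overnight unless cells supply the enzyme, and macrophages can do so.

1. Prepare medium alone, tumor cells alone, macrophages alone and the co-culture. Add known ENPP1-expressing cells as a positive control.

2. Wash the cells thoroughly before adding medium with 10% stripped serum, since leftover regular serum can mimic cellular degradation. Use one lot throughout.

3. Give each condition either an ENPP1 inhibitor or vehicle. After 30 minutes, add cGAMP to 100 ng/mL, about 150 nM. Sample immediately and about 20 hours later.

4. Divide the expected concentration by your ELISA's midpoint to choose the dilution. Expect approximately the full dose in starting samples and in medium-only, tumor-only and fully inhibited wells. With a 4 ng/mL midpoint, that means 1:25. Run wells containing macrophages or positive-control cells at lighter dilutions as well.

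5. Divide each final concentration by its starting value to obtain recovery. Then calculate cell-dependent loss = 1 − (recovery with cells / recovery in medium alone).

6. Look at medium alone first, where recovery should be nearly complete. If it is low, change lots before deciding anything. The evidence concerns one commercial product, and it does not show that all stripping processes behave alike. Also confirm that the positive control loses cGAMP and that the inhibitor protects it.

If loss follows the macrophages and the inhibitor prevents it, proceed with their ENPP1 knockout. If loss persists despite effective inhibition, uptake or another route deserves attention. Should you later move into mice, collect blood directly into an ENPP1 inhibitor, because this stability does not extend to blood.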